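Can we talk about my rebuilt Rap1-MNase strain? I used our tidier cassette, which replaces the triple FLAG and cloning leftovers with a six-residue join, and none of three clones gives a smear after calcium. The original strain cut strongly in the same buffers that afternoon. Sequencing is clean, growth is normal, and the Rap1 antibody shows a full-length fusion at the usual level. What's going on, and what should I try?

Your new linker is probably too short. The triple FLAG and cloning leftovers were also a flexible spacer. Rap1's C-terminal domain is predicted to sit above its DNA-binding domains, so with only six residues, MNase there may be unable to reach DNA even though growth and the blot look normal. That mechanism isn't proven, but three clones failing with clean sequence and normal protein, while the original cuts, points squarely at the design.

I'd do the following:

1. Rebuild with the original junction restored, about 33 residues including the triple FLAG. You can make a flexible glycine and serine linker of about 30 to 40 residues in parallel at little cost, though it's less certain to work because composition may matter too. Vary the codons in the repeats so that they don't recombine.
2. Meanwhile, run one new clone beside the original for 1, 5, 20 and 60 minutes in 2 mM calcium at 30°C, with no-calcium controls. The original should smear within a few minutes. A late smear means the enzyme works, but it may only be background cutting.
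3. If nothing appears, add plasmid DNA and calcium to native lysates from the new, original and untagged strains. Cutting above the untagged background supports a reach problem. None suggests the nuclease itself is impaired, so compare its coding sequence with the working strain's, since a clean read only shows that it matches your design.

Use the original strain for any data you need now, and keep it as the fallback. I'd also hold off tagging anything else with the tidy cassette unless you test the long version alongside it. Some proteins tolerate a short join, but don't count on it for sharper cuts.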